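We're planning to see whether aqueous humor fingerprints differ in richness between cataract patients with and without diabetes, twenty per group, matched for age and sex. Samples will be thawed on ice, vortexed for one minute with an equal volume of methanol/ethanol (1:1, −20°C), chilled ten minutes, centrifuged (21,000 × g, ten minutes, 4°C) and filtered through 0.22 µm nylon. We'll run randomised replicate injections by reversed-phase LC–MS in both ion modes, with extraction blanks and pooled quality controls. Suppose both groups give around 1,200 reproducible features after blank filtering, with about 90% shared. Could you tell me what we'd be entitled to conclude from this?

A feature count reflects what survives preparation and then ionises. Besides precipitating protein, the cold alcohol could remove metabolites. However, aqueous humor is already a dilute, protein-poor solution, and the final mixture remains half water. Most small metabolites will stay dissolved, with little precipitate to carry them down during chilling and centrifugation. To conceal a richness difference, the solvent would have to remove many compounds peculiar to one group, which is unlikely here.

The nylon filter and tubes can both release contaminants and adsorb analytes. Extraction blanks taken through the same steps deal with the contaminants. Adsorption may remove some acidic or hydrophobic trace compounds, but should narrow coverage similarly in both groups.

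Electrospray also creates adducts and fragments, and detects any perioperative eye drugs, which blanks will not remove. Thus 1,200 features represent considerably fewer endogenous metabolites. With the same surgical regimen, this inflation should be similar between groups and is unlikely to hide a large difference.

The justified conclusion is that the groups have similar detectable fingerprint richness and largely overlapping features under this reversed-phase method, provided per-patient counts agree with the group totals. This does not establish equal concentrations or cover poorly retained compounds well, including glucose and polyols, which diabetes may alter. The unshared 10% probably consists largely of signals near the detection threshold, and should be called diabetes-associated only where detection frequencies and intensities across patients support that.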